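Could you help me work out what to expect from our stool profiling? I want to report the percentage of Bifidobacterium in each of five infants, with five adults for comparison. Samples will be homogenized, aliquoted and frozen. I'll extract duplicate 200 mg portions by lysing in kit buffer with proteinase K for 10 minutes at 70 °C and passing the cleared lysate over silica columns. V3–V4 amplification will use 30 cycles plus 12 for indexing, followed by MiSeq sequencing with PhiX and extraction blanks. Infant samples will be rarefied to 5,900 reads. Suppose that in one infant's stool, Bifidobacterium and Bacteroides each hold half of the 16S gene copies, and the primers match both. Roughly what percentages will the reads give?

Expect Bifidobacterium to come out well below half. As a rough estimate, it will give 10–25% of the reads and Bacteroides 75–90%, although the shortfall could be larger.

The question is whether your extraction opens both organisms equally, and it has no bead beating or wall-digesting enzyme. Bacteroides is Gram-negative and lyses readily in warm detergent. Bifidobacterium has a thick peptidoglycan wall that proteinase K does little to break, so many cells will survive ten minutes at 70 °C and be discarded when you clear the lysate. If its DNA is recovered a third as efficiently as that of Bacteroides, a true 50:50 mixture reads 25:75. At a tenth, it reads about 9:91.

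Your controls will not reveal this. Duplicates share the bias, blanks detect contamination, and PhiX checks sequencing. Sampling error at 5,900 reads is only about one percentage point. Treating adults identically may preserve the direction of a large infant–adult difference, but the percentages you want to report will still be too low, by amounts that depend on each community.

Add bead beating with 0.1 mm zirconia or glass beads before clearing the lysate, and use it for every sample. Extract a whole-cell mock community containing Bifidobacterium alongside them to check recovery, since a purified DNA standard would bypass the step that is failing.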